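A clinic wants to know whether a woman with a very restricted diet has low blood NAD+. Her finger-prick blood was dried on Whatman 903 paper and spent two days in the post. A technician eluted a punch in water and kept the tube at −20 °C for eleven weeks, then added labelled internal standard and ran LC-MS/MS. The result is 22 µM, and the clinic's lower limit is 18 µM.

Start with her true concentration, C, and follow the sample. The card retains a fraction R, roughly 0.6 after two warm days. Elution recovers a fraction E. If nothing else happened, the reading would be a lower bound.

However, NAD+ can increase in frozen water eluates, probably because surviving enzymes make it from related metabolites. Call this factor F, roughly 1.5 to nearly 3 over a couple of months. Then:

reading ≈ C × R × E × F, so C ≈ reading / (R × E × F).

Supposing E is 0.9, her concentration is about 27 µM if F is 1.5, but 15 µM if F is 2.7. Deficiency remains possible, and F is too variable and thinly documented to divide out.

The solution is to hold F near 1. Collect again on guanidinium-coated cards, refrigerate, and elute promptly in water containing internal standard. Inject immediately, or add two volumes of acetonitrile before freezing. Confirm, separately for cards and extracts, that 100 × stored / initial concentration stays within 85–115%.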